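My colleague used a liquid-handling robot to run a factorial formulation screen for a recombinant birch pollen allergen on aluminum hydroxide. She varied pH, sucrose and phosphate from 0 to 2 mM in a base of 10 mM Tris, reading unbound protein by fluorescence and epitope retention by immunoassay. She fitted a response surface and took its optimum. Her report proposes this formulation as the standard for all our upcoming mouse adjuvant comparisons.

Every well on her plates is low in salt. Ionic strength is I = ½Σcz², with c and z the concentration and charge of each ion, so sucrose adds nothing and these buffers remain far below the physiological 150 mM. The model cannot predict a region it never sampled. Simply adding NaCl as a factor would not be enough either, because salt can improve the antibody response while leaving adsorption almost unchanged. Her optimum could be a weak standard that flatters every later adjuvant.

I recommend adding a candidate with 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, calculated after all robotic additions. The plates should be used to exclude damaged or barely bound antigen, while letting 70–80% binding pass. With mixing and holding times matched, she should then immunize mice with both candidates at equal aluminum and three antigen levels, each tenfold apart, including allergen-only controls. Titers after each injection should determine the standard. Support for the salt effect is still narrow, and this will test it for her allergen.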